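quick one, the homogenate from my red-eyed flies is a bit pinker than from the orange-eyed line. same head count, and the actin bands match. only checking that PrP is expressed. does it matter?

No, that's fine for checking PrP expression. The pink is just eye pigment, and red eyes contain more of it than orange ones. In transgenic lines, that usually reflects how strongly the mini-white marker is expressed, which depends on insertion site and copy number. With equal head counts and matching actin, your loading is comparable, so run the blot as usual.

- The pigments are small molecules that generally run at or near the dye front, well clear of PrP, so you don't need to remove them. A brief spin to pellet cuticle and eye debris is enough for tidy lanes.
- A band at the expected size that is absent from a driver-only or non-transgenic lane answers your question. Fly PrP often runs a little lower than mammalian brain PrP because its glycans are smaller.
- Eye colour isn't a reliable guide to PrP level, so go by the band if you later want to compare the lines.
- Pigment can skew colorimetric protein assays such as BCA, so keep loading by head equivalents, as you're already doing.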